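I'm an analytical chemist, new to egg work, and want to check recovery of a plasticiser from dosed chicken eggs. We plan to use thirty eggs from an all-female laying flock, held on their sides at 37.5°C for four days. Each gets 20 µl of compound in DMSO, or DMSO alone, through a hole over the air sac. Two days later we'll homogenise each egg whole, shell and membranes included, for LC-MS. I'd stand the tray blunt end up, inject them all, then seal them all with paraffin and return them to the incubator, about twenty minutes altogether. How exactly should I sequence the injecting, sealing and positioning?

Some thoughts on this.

Is there an embryo to protect? No. An all-female flock lays infertile eggs, so four days of warmth will produce no embryo or blood vessels. I can set aside the usual worries about DMSO toxicity, cooling and embryo position. Twenty minutes on the bench should be harmless.

Does it matter where the dose settles? It could if the yolk or albumen were sampled separately. Here the shell and membranes go into the homogenate too. Compound left on the air sac membrane still reaches the extraction. So I see no need for a timed wait or a quick turn after each injection.

Can the dose escape before sealing? I think that is unlikely. The volume is only 20 µl, and the hole faces upward. DMSO evaporates very slowly, as do most plasticisers. The first egg and the last should keep essentially the same amount. Leakage only becomes plausible if an egg is tipped while still open.

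Could the paraffin interfere? It might absorb a little of a lipophilic compound. But the plug goes into the homogenate with the shell. The DMSO-only eggs should also reveal any plasticiser coming from wax or equipment.

What order would I use, then? I would keep the batch plan, and I am confident it suits this purpose. Stand all thirty eggs blunt end up and make the holes over the air sacs. Inject the controls, then the dosed eggs. Seal them all with paraffin while they are upright. Once the wax has set, return them to the incubator on their sides as before.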